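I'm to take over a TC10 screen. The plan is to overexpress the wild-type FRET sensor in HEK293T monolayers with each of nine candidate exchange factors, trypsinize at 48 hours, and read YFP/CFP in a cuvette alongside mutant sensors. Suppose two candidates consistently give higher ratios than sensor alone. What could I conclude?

The cells get lifted immediately before reading, so their reaction to handling will set my starting point. That hides a regulator when it pushes the signal as far as the regulator would have. Trypsinization drops this sensor from nearly fully active to baseline, and so GAPs have to be measured in attached cells.

But mine are candidate GEFs, which should raise the signal. Attached cells would already be near the ceiling, while detached ones leave most of the range free.

I could therefore conclude that those two proteins, when overexpressed, raise TC10 activity in cells, though not necessarily directly. I'll trypsinize as written and look for increases over sensor alone across three independent transfections.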